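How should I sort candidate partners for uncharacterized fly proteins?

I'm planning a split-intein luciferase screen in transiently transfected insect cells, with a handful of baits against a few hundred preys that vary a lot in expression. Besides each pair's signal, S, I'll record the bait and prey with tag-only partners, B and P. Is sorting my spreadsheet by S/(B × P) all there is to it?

Measure your background slope first. In transiently transfected HEK 293T cells, background grows roughly fivefold per tenfold increase in B × P, so that ratio over-penalizes pairs with bright controls and barely beats raw signal. Your insect cells may behave similarly.

Run dozens of implausible pairings alongside your candidates, covering the same range of B × P. Fit log S = α + β·log(B × P) to just those pairings. If β is about one, keep your ratio. Otherwise, sort by log S − α − β·log(B × P), largest first.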